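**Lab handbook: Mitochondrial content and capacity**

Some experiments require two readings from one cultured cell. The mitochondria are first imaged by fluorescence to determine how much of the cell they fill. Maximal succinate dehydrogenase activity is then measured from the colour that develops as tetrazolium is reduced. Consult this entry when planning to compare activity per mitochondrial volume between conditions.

Use matrix-targeted GFP to mark the mitochondria, because it leaves activity detectably unchanged.

1. **Keep MitoTracker out of assay dishes.** The Green dye can slow the reaction after only 15 minutes at 200 nM, regardless of washing or an artificial electron carrier.
2. **Use GFP in every condition.** Its volume densities run above MitoTracker's, so the two are not interchangeable.
3. **Confirm that unlabelled controls give the same rate.** Existing evidence is thin and confined to airway smooth muscle.
4. **Replace earlier stained-cell rates using unlabelled sister cultures.** They probably read low by an unknown amount.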